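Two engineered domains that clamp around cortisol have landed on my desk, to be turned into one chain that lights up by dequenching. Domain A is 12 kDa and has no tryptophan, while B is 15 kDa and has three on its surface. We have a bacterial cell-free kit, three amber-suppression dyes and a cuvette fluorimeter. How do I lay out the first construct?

It would be easy to write A before B without thinking, yet only one of them carries the quenching residues. An interaction that needs contact is sensitive to position along a chain. It must also weaken on binding, or it will merely make the protein dim.

With A first, my dye might rarely meet a tryptophan, leaving cortisol little to release. I could force the baseline down with another dye in the linker, as people do for some antibody sensors. But nothing tells me that clamping would separate the dyes. In rapamycin sensors that addition reduces the response, perhaps for just this reason. I might get a flat titration from domains that bind perfectly well.

I'll begin with a single N-terminal dye and B directly after it. That means a short tag with ATTO520, about eight flexible residues, B, about fifteen unlabelled residues, A, and a purification tag. Since this rule rests on one domain pair, I'll also make the one-dye reverse order and compare fold brightening at saturating cortisol. I expect B first to win.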